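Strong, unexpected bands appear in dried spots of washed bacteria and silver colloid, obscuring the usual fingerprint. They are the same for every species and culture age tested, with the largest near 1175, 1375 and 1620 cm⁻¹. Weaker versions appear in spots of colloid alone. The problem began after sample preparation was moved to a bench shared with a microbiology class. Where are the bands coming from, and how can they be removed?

This is almost certainly crystal violet from the class's Gram staining. Those three bands match it well, and it adsorbs to silver so strongly that invisible traces can swamp bacteria. Further bands near 800, 915 and 1585 cm⁻¹ would support this. Its presence in the blanks points to a shared reagent or surface, and the stronger signal with cells may reflect extra dye from washing or greater aggregation.

1. Move preparation away from the staining bench and sink, with fresh gloves, tips, tubes, slides and water.
2. Test an unopened or newly made colloid there on a new slide. Once that blank is clean, substitute your old colloid, wash water, slides and pipettes one at a time to find the carrier.
3. Discard contaminated liquids and disposables, sending colloid to silver waste, as the dye can't usefully be washed off the particles.
4. Clean pipettes, racks and the centrifuge with detergent and then 70% ethanol, wiping until a final water rinse gives a clean spectrum with colloid.

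If you have to stay on that bench, keep dedicated supplies in a sealed box, work on fresh foil and dry spots under a cover. Run a blank through all the wash steps each session, and repeat the affected samples, since subtracting the dye won't recover signal lost through competition for the silver.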